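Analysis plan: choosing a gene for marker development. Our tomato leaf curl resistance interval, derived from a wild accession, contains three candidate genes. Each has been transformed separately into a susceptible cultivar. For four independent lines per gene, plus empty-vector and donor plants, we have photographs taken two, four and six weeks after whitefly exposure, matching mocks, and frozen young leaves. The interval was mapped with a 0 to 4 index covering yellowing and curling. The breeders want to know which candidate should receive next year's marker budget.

The choice depends on recognizing partial protection. One gene can lower virus tenfold or more and keep leaves green while curling persists. The mapping index would rate those plants as diseased, and we could discard the right candidate.

1. Rescore the coded photographs against each line's mocks, giving yellowing and curling their own grades from 1 (absent) to 5 (severe throughout). Never add the grades or keep only the worse one.
2. For each symptom and date, compare each line with empty-vector plants by Mann–Whitney test, with Holm correction. Matching the donor is not required.
3. Measure viral DNA by qPCR, divide control load by line load, and note which symptom follows the reduction.
4. Shortlist any gene whose independent lines have less virus and improve in at least one symptom. Record improvement without reduced load as possible tolerance.
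5. Repeat the test, naming the responsive symptom beforehand.

The budget will go to a gene that passes again. We will report any persistent symptom to the breeders, since full protection may require other donor genes.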